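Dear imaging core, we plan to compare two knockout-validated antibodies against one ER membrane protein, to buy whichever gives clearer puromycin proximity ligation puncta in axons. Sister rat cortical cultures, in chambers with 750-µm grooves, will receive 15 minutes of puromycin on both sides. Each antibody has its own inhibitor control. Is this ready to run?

With both sides labelled, some signal may be counted far from where it arose. In PET tracking, similarly, metal shed by dying cells reaches bone and is mistaken for the cells themselves. Somatic puromycin can indeed give axonal puncta at your distance and timing, which inflates estimates of local synthesis.

That error needs a claim about origin, though, and you're only choosing a detection reagent. Both antibodies face the same pool of labelled protein, and an imported molecule is a perfectly good test object.

Please go ahead with labelling on both sides. Use identical pulses, fixation and imaging settings, count puncta per axonal area, and buy the antibody that stands further above its inhibitor background.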